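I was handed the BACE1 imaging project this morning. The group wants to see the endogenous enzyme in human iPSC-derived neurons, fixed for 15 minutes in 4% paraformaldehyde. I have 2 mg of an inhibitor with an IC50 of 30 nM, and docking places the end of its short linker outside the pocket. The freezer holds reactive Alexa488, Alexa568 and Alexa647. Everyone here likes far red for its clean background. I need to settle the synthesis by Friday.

Clean background is appealing, but I am about to attach something as large as the inhibitor itself. Docking shows that there is room for it, without telling me how the whole molecule will bind. Swapping dyes can move potency around a hundredfold, and an Alexa647 conjugate can stain live overexpressing cells yet show nothing after PFA.

What would that mean on a coverslip? Occupancy is c/(c + Kd), where c is free probe. Supposing I use 100 nM, a Kd of 5 nM fills 95% of sites, while 500 nM fills 17% before I even wash.

So I will couple Alexa488, a sulfonated rhodamine, and reserve Alexa568 as a second color. The support for that choice is limited, so I will run conjugate and parent in the same activity assay, with probe-only wells to catch dye fluorescence. IC50 will only approximate Kd.

Next I will try 100 to 300 nM on fixed neurons for 15 minutes at room temperature, with unfixed cells alongside. I will believe the pattern if preincubation with 2 µM unlabeled inhibitor erases it.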